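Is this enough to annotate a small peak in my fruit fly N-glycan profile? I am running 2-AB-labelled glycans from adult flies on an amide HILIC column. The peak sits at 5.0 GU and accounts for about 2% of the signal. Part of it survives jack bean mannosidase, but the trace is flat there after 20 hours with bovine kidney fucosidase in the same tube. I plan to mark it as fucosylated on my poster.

Run a β-N-acetylglucosaminidase digest on its own and get the peak's mass before you mark it. That activity occurs in bovine kidney fucosidase at levels reaching about 0.2%. Over 20 hours it may clip off a GlcNAc that was blocking mannosidase, giving you a flat trace with no fucose involved.

At 5.0 GU, a good candidate is Man3GlcNAc2 bearing one extra GlcNAc. Glucosaminidase should move that to roughly 4.3 GU, while an untreated aliquot stays put. Its mass would be 203.08 Da above labelled Man3GlcNAc2, whereas a fucose would add 146.06 Da. You need the mass because a glycan can have both residues.

I can't be certain that your bottle is responsible, since the mechanism is inferred and batches differ. Try it on a similar amount of a non-fucosylated, GlcNAc-capped standard at the same dose for 20 hours, and switch to recombinant enzyme if the cap comes off.

If the poster is due first, write "possibly GlcNAc-terminated, fucose unconfirmed" and quote the area before digestion.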